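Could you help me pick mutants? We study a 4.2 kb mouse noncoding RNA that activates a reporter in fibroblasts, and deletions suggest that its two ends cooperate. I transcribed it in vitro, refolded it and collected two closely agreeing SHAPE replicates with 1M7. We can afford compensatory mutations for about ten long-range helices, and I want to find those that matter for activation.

Most people would fold with SHAPE restraints and choose helices with unreactive strands. But those restraints describe the dominant refolded conformation, where a transient or protein-dependent pairing may be open. Sampling more structures or nudging parameters may not recover it.

Fold the full sequence both with and without SHAPE, with no distance limit. Test roughly four shared, three SHAPE-only and three thermodynamics-only helices, although that split is untested. Rank by pairing probability within each class. Keep thermodynamics-only candidates even when a strand is reactive or paired locally, and let compensatory rescue decide.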